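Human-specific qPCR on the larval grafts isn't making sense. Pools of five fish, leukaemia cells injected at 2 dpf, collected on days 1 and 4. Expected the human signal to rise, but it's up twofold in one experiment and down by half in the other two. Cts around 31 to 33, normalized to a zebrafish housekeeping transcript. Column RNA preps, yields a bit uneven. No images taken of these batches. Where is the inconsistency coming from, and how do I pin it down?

Most likely you're measuring too near the detection limit, with variable grafts on top. Twofold is only one cycle, which noise can produce at Ct 31 to 33. I'd check these in order:

1. Test the assay by spiking 0, 10, 100 and 1,000 cells into pools of five uninjected larvae and extracting in triplicate, with no-RT controls. If replicates differ by over half a cycle at your Cts, or blanks come close, use an abundant human-specific target such as GAPDH, more RNA and low-volume elution. Homogenise completely, since incomplete lysis gives uneven yields.

2. Look at your existing raw Cts separately. Larvae develop considerably between 3 and 6 dpf, so the fish transcript can rise and mimic graft loss. If it drives the ratio, report human signal per larva, corrected with an RNA spike added at lysis.

3. Control the starting dose, as leukaemia cells settle in the needle. Resuspend often, label the cells, discard poor grafts on day 1, then randomise to collection days, with at least three pools of ten each.

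4. Add days 2 and 3. Yolk grafts can decline throughout, or grow and then drop around 5 to 6 dpf, possibly through host immunity, so day 4 could miss a peak. This varies between labs and lines, so if you used yolk, check your cells there and at a second site.

If the signal still falls, believe it, since these cells are often cleared. Confirm by imaging the same fish daily or counting human CD45-positive cells after dissociation. Alu qPCR on genomic DNA is the more sensitive fallback.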